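A ranking made at one setting partly measures how well that setting suits each entrant.

Consider sensors that report when a short DNA strand grips its target. A strand can signal strongly at one temperature and fall silent at another, probably because its unbound shape changes. A single-temperature comparison can therefore reject a good strand.

Likewise, two related proteins can accumulate very unequally from one DNA vector and similarly from another, possibly through effects on their messenger RNAs. The mechanisms differ, but each apparent defect depends on something held constant.

Exercise.

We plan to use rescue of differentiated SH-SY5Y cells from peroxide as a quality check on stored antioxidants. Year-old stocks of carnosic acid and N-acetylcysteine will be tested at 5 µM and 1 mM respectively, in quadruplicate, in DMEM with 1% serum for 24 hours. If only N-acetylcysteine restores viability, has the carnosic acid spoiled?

Solution. The stocks are the entrants, and the medium stands where temperature and vector stood, so sound material could be thrown away. For reasons still unknown, this medium can hide protection by good carnosic acid that Neurobasal reveals without pretreatment. N-acetylcysteine protects in both, so the proposed result would not demonstrate spoilage.

Move the cells one day beforehand into serum-free Neurobasal-A with 0.4% antioxidant-free B27. Retitrate the peroxide, expecting greater injury, and test stored and fresh carnosic acid side by side at 5 µM. Suspect spoilage if only the fresh stock protects.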